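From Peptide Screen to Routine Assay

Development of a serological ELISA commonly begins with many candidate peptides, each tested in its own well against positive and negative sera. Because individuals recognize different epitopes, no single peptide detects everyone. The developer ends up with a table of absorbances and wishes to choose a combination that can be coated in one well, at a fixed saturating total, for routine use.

A serum typically gives less signal on a peptide mixture than on its best peptide alone. Excess antigen is no safeguard, because the likely, though unproven, cause is spacing: identical peptides become too scattered for both antibody arms to bind. Coverage tallied from separate wells consequently tends to overstate performance. With around a dozen peptides, allow for a few points of lost sensitivity if they are strong, and possibly twenty or more if they are moderate.

Begin with only strong, frequently recognized peptides, preferably from several proteins, sharing the total equally. Assay the mixture and its members on the same sera with identical detection reagents, subtracting each serum's no-peptide background. Derive the mixture's own cutoff from negatives, since it may be higher.

Next calculate retention, the mixed signal divided by the highest individual signal, treating weak reactors separately. Sera whose best signal lies below the cutoff divided by typical retention are at risk. Admit a moderate peptide only for a net gain in positives at matched specificity.

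Small mixtures behave inconsistently across laboratories, so even pairs need checking. Validate on independent sera against separate wells and the best single peptide.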